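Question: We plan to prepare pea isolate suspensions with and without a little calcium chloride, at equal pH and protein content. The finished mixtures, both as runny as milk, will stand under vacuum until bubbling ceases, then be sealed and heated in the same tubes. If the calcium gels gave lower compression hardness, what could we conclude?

Model answer: Hardness depends on defects as well as material, so a treatment that adds defects can falsely appear to weaken the material. Calcium can do this when it turns a concentrated suspension into a weak gel before degassing. Air stays trapped and heat merges it into voids, which probably soften the sample. Modulus measurements and cross-sections are then needed.

That route requires a mixture solid enough to stop bubbles rising. These suspensions already contain their calcium and remain fluid throughout degassing, so air escapes from both, and no later mixing puts it back.

The ordinary reading therefore stands. Compare equal cores from replicate batches and, if the difference is consistent, conclude that calcium gives a mechanically weaker heat-set network under these conditions.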